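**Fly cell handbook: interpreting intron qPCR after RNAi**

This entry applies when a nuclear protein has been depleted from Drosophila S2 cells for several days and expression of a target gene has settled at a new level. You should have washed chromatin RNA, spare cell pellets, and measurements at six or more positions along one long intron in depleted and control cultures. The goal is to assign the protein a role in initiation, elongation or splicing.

An intronic amplicon counts both nascent transcripts and excised introns. Nascent signal declines along the intron, whereas lariats degraded slowly from the 5' end contribute most at the 3' end. If chromatin retains them, the slopes can cancel, and faster splicing resembles reduced initiation.

1. Tile total RNA from the spare pellets, because it contains all the lariats.
2. Plot the control's total RNA, calibrated across amplicons, because its slope determines how ratios read. A decline means degradation outpaces elongation, so a depleted/control ratio rising 3' suggests slower splicing. With a climbing control, it suggests faster splicing.
3. Constrain elongation by polymerase profiling, because speed changes also tilt ratios.
4. Fit both fractions' ratios together, since chromatin alone is ambiguous. Use S(x) = F[(L − x)/v + 1/ks + fx/kd], where x is position, L length, F initiation, v elongation speed, ks processing rate and kd degradation speed. Retention f is 1 in total RNA and fitted, shared across conditions, in chromatin.
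5. Predict chromatin from total RNA with f = 0, because retention cannot be assumed in flies. A predicted decline that never appears supports it.
6. Vary baseline rates and allow slower lariat decay, because either could change your conclusion.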